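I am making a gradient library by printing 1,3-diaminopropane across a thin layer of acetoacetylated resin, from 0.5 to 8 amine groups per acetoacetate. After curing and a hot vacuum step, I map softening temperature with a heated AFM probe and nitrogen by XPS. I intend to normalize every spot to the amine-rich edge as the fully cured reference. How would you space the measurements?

Your diamine has three carbons between its nitrogens, just right for a singly attached molecule to close a six-membered aminal on its own enamine. Such rings probably replace crosslinks at the rich edge and outlast hot vacuum, even in thin layers, so drop that reference. Report absolute temperatures and concentrate your spots between ratios of 1 and 2.5. Expect a crest near stoichiometry followed by softer material, even where XPS nitrogen looks right. Test this interpretation with local swelling measurements and a long-diamine gradient, which should rise and then stay flat.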